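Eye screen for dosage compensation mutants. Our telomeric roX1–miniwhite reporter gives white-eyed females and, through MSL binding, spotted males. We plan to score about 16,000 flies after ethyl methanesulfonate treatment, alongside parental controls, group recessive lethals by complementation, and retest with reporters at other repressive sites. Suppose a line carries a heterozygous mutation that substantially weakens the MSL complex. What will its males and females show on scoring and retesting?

The reporter is silenced by its telomeric surroundings, and males form red spots where MSL recruited to roX1 overcomes that silencing. Weakening the complex should make this happen in fewer cells. Females lack MSL2 and assemble no functional complex, so they have no MSL-dependent pigment to lose.

One concern is that stronger general silencing could also whiten male eyes. Such mutations may well appear among 16,000 flies, and already white females would not reveal them. Retesting at other repressive sites removes modifiers specific to one location, although a broad enhancer of silencing could pass. This affects how unknown hits are classified, but does not alter the prediction for a line that really has weakened MSL. A variegating miniwhite insert without roX1 would separate the two classes.

Another concern is that affected males might die before scoring. That would require compensation to fall below the level needed for survival. Males generally tolerate losing one copy of an msl gene, whereas a reporter poised at a silencing threshold can respond to a partial reduction. Only unusually severe dominant alleles are likely to be lost.

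The line's males should therefore have fewer or smaller red spots than parental males, possibly with almost white eyes, while its females remain white and healthy. On retesting, males should again lose pigment with roX1 reporters at other repressive sites, to varying degrees, with females unchanged and reporters lacking roX1 largely unaffected. In complementation tests, loss of a dedicated MSL subunit should kill males specifically, whereas loss of a shared essential factor should kill both sexes.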